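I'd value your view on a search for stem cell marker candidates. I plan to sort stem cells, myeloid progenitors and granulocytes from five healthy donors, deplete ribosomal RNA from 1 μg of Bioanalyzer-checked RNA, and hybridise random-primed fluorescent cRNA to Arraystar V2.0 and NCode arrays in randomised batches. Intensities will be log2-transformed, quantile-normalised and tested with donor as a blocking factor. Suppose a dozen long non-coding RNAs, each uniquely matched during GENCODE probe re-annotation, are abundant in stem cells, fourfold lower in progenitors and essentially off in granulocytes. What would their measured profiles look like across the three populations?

Each array probe fluoresces roughly in proportion to the amount of its target, between a background floor and a saturation ceiling. Ribosomal depletion and random priming retain transcripts with or without poly(A) tails, so abundant long non-coding RNAs should give strong signals.

Arrays do miss transcripts that sequencing could find, but would that affect these twelve? It would if they lacked probes, and each already has a unique match. Limited coverage shortens your overall candidate list without changing their profiles. Randomised batches keep processing from tracking cell type, and blocking removes baseline differences between donors.

So I'd expect all twelve to step downwards: high in stem cells, about two log2 units lower in progenitors, and at or near background in granulocytes. Arrays often compress ratios, so the first drop may read somewhat under fourfold, and the granulocyte values will be low but above zero. Differences that large should be clear across five donors, giving just the pattern you want in stem cell marker candidates.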